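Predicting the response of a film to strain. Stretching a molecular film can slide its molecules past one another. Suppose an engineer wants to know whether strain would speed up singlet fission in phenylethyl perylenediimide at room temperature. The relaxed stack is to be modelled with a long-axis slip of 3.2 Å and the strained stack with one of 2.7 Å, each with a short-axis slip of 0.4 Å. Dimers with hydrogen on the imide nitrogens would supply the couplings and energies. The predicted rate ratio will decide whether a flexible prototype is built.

The side chains must be settled first, because they can change the direction of the prediction. At the relaxed geometry, replacing phenylethyl with hydrogen or methyl reduces this dye's computed coupling by about 40%, although its excitation energies barely change. Ethyl restores the coupling to within about a tenth. At the strained geometry, however, ethyl gives about a quarter less coupling than hydrogen, and the two caps put the packings in opposite orders. The cap's effect therefore does not cancel in a ratio. Ethyl's fidelity to the full chain at 2.7 Å still needs confirming, which the following procedure does.

1. Build the relaxed dimer with ethyl caps, oriented as in the crystal, and again with full chains. Use identical slips and spacing, and prepare the monomers as for the final calculations.
2. Compute the coupling V between the excited singlet and the triplet pair for both, at one affordable level. Nonorthogonal configuration interaction is suitable, using CASSCF(8,8) monomer ground, excited singlet, triplet, cation and anion states. Mix charge-transfer configurations into both the singlet and the triplet pair.
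3. Accept the cap if the couplings agree within the required accuracy. Otherwise, lengthen it until they do.
4. Repeat the comparison for the strained dimer, and record the remaining discrepancy for each packing.
5. Obtain each packing's fission energy ΔE, the triplet-pair energy minus the singlet energy.
6. Estimate each relative rate as V² exp(−ΔE/2kT), where k is Boltzmann's constant and T is the temperature, and divide the strained value by the relaxed one. At room temperature 2kT is about 0.05 eV, so a rise in ΔE of several hundredths of an electronvolt can erase the benefit of a nearly doubled coupling.

Carry the discrepancies from step 4 into the ratio, remembering that a 10% error in V becomes about 20% in a rate. Recommend the prototype only if the predicted gain exceeds that uncertainty.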